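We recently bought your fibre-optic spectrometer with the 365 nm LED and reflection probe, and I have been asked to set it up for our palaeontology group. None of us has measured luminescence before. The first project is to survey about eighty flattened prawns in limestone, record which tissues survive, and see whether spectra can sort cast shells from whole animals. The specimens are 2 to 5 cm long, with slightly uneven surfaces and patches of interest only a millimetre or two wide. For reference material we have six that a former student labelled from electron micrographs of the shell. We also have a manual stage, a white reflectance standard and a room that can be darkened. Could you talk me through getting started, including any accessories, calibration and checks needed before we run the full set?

Start by rechecking your six references. Their labels may rest on shell lamination, which thin-shelled prawn moults can retain just as carcasses do. Muscle marks a carcass. If your beds routinely preserve it, a well-exposed body without any indicates a moult, especially if only the carapace is missing. Leave the rest indeterminate.

Then run a pilot comparing muscle with cuticle, since shell spectra alone may not sort them.

1. Add UV safety glasses, a rigid probe holder, a 410 nm longpass filter on the collection side and a stable fluorescent standard. Your white standard checks for LED leakage but cannot calibrate emission.
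2. Photograph specimens under a filtered 365 nm torch to choose targets and spot glue. Both tissues can be apatite and glow, so identify muscle by its fibres.
3. Warm up for 20 minutes and check wavelengths against a fluorescent tube's mercury lines at 436 and 546 nm.
4. Fix the probe at about 45 degrees, a few millimetres away, resetting the gap at each spot. Scan across a sharp fluorescent edge to measure the footprint, adding a focusing lens if it exceeds a millimetre.
5. Adjust exposure to about 70% of saturation, average ten scans and subtract a matching dark.
6. Measure three to five spots per tissue, plus adjacent matrix, and the fluorescent standard hourly. Divide each tissue spectrum by its maximum to compare shapes.
7. Repeat blind on another day.

Proceed if tissue differences exceed repeat variation. Otherwise, classify by UV photographs and anatomy, checking doubtful patches for muscle by SEM. Comparing spectra between instruments also requires a calibrated lamp.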